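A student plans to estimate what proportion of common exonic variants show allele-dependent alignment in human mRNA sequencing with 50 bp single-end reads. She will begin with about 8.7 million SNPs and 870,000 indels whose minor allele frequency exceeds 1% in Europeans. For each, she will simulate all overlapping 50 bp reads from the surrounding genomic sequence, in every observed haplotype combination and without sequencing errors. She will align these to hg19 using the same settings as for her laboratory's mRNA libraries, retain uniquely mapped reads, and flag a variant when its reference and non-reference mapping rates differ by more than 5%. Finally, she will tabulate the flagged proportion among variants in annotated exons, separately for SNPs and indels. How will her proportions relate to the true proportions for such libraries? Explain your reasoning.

Allele-dependent alignment occurs when the alternative allele pushes a read past the aligner's mismatch or gap limits, or changes whether it has a unique best location. This depends mainly on the variant, its neighbours and similar sequences elsewhere in the genome, all of which the simulation captures.

Real mRNA reads can also cross splice junctions, but genomic and spliced reads are identical for variants at least 50 bases from a junction. That includes many exonic variants, especially those in long terminal exons. Nearer a junction, only some overlapping reads differ, and the variant itself is unchanged: an indel remains hard to align, while an isolated SNP in unique sequence usually remains easy. Junction reads that fail for both alleles favour neither. Short splice overhangs and processed pseudogenes will change some individual calls, but these should shift the totals only modestly.

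Her proportions should therefore be reasonable approximations of the true ones, with a minority of SNPs and a much larger fraction of indels flagged, mostly favouring the reference allele.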